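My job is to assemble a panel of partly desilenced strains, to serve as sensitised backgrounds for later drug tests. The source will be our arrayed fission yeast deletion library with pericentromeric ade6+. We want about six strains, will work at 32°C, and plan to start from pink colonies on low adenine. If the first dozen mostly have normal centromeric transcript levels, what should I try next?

I'm assuming that halfway along the readout means halfway along the biology. That fails whenever other things also move the readout a little, since its middle range then collects a mixture of causes. Sampling more of the same mixture wouldn't improve it.

My pinks would probably include many strains with altered pigmentation and intact silencing, though that cause is unproven. Another dozen could waste as much time, and unchecked ones could give us backgrounds that aren't sensitised at all. Retreating to whites would tend to give defects too severe for the purpose.

I'll go back to the full library and rank growth without adenine. It offers little gain for strong mutants, but the intermediate class, which I need, is about four times richer in known silencing genes than the pink class. That figure is provisional, so I'll check where our own known mutants fall.

I'll pin on adenine-free PMG beside wild type, sir2Δ and clr4Δ for around five days, and score size from 1 (strong) to 4 (wild type). All 1s and 2s make the shortlist regardless of shade, and I'll look among the 2s for my panel, confirming each by RT-qPCR.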